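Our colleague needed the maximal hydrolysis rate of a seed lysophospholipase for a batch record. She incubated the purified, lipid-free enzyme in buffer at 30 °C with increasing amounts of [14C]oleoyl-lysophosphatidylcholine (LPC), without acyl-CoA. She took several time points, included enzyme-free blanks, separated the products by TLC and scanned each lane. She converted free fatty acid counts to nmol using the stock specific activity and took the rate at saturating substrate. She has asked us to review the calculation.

The usual approach is to saturate with substrate and divide counts by the stock specific activity, and it can mislead when the enzyme comes in membranes. Microsomes carry their own LPC, which dilutes the label. Adding far more than that pool can also shift the main product from phosphatidylcholine to free fatty acid, although the evidence for this is limited. To study partitioning in membranes, one therefore matches the dose to the measured pool, corrects for dilution and counts diacylglycerol as a probable product of new phosphatidylcholine.

Her enzyme, however, is purified and lipid-free. There is no endogenous pool to match, and no membrane enzymes are present to carry label onward. The dilution factor, added LPC divided by added plus endogenous LPC, is exactly one. Saturation is also what a maximal rate requires. Her approach is right, and the calculation proceeds in the ordinary way.

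1. Subtract the matching enzyme-free blank from each free fatty acid count.
2. Express sample counts and stock specific activity in compatible units, such as dpm and dpm/nmol.
3. Divide net counts by the stock specific activity to obtain nmol released, allowing for the fraction of extract loaded. Each LPC hydrolysed gives one fatty acid.
4. Plot nmol against time at each concentration, and take the slope over the early linear portion, while little substrate has been consumed.
5. Divide each slope by the mass of enzyme in the tube.
6. Read the maximal rate from the plateau of rate against concentration. LPC forms micelles, so describe it as an apparent maximum under these conditions.
7. Record the value in nmol/min/mg, together with the buffer, pH, temperature and substrate range.

She needs no measurement of endogenous LPC and no reduction in dose. The rate can go into the batch record as she calculated it.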